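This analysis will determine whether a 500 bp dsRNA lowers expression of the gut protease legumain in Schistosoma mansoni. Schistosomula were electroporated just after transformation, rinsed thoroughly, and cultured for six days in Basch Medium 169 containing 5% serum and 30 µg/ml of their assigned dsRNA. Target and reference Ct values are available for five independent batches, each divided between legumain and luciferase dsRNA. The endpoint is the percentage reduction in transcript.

Compare legumain and luciferase ΔCt values by a paired t test, reporting knockdown as 1 − 2^(−mean ΔΔCt).

This standard analysis stands because the medium supplied dsRNA after rinsing. Rinsing undermines silencing when it ends exposure, since worms this young respond chiefly to prolonged soaking, probably by ingestion. A pulse alone removes at most about 15% of gut transcripts and half of tegument transcripts, while soaking alone generally removes over 75% of either.

No additional delivery arm is required. Because findings vary among laboratories, check the confidence interval against that benchmark.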